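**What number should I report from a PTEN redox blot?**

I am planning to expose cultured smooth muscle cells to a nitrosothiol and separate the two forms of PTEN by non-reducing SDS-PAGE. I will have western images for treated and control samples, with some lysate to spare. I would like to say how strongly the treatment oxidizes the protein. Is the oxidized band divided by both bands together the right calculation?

**Best answer:** Only if both forms are detected equally. With one monoclonal, in rat smooth muscle cells given S-nitrosocysteine, the oxidized form largely escapes detection and that calculation reads low. Other combinations need checking.

Divide each lysate, controls included, reduce one portion with DTT, and run equal loads side by side. Do the unreduced portion's bands add up to the DTT signal? If they always do, use your calculation. If they add up to less, and DTT recovers the control signal, report how much reduced PTEN is lost relative to untreated cells, normalized to total protein.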